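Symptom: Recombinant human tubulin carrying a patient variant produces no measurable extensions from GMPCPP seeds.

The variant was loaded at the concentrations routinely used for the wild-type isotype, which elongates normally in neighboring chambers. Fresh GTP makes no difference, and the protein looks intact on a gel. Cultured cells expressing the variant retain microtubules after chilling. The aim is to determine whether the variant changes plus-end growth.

Remedy: Try less protein. A stabilizing variant can assemble in solution at ordinary loadings, which adding more would worsen. Titrate the pure variant downward, continuing far beneath the wild-type working range. If growth appears only there, plot speed against concentration for each protein and compare fitted slopes.

Should nothing work, combine variant and wild type equally, alongside pure wild type at identical totals. Choose totals whose wild-type half fails to elongate when tested separately. Growth then shows that the variant contributes. Blending rests on one yeast mutant, so repeat it independently.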